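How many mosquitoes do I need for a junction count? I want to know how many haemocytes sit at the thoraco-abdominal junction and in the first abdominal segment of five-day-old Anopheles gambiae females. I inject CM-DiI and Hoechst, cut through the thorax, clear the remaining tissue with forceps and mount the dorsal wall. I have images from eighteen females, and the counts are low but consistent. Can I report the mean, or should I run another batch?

The cut through the thorax matters more than your sample size. CM-DiI is selective for haemocytes in a whole mosquito, but disrupted flight muscle incorporates it too and masks the cells beside it. Your counts may be consistently too low, and clearing with forceps only damages more fibres.

Run another batch without cutting. Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS through a small puncture away from the junction. Keep the live females at 27°C for 20 minutes, then anaesthetise them with cold. Restrain each dorsal side up with the wings moved aside and no pressure on the thorax. Focus through the cuticle straight away and count within fixed landmarks, confirming nuclei where you can.

Afterwards, dissect some of those females and count the same region again, watching for newly fluorescent fibres. Intact minus dissected gives each animal's loss. There is no established factor for rescuing your old mean. Report the intact counts, noting that deep cells and those under dark cuticle may still be missed.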